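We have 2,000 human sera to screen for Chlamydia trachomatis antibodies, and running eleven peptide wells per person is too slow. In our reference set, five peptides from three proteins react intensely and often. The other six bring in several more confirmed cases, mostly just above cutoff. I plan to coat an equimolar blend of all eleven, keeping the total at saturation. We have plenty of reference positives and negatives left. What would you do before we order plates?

I would blend only the five intense peptides first, at one fifth of the total each. Blending generally pulls a serum below its best single-peptide reading despite ample antigen, probably by preventing two-armed binding. Intense responses usually survive, whereas your borderline cases could vanish.

Test the blend beside its individual members on your reference sera, because experience with small blends varies among laboratories. Let the negatives define the blend's own cutoff. Admit any of the remaining six only if it gains more cases than it costs at equal specificity, then confirm on independent sera.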